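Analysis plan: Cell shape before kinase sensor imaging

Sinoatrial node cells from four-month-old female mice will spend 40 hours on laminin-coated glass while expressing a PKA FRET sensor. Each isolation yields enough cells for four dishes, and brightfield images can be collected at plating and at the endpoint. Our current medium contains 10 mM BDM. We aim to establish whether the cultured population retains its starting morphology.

Reassuring endpoint images can arise because a few cells stay fresh-looking in BDM while the population shortens and rounds, as untreated cells do. We will therefore score random, wide fields at both times for midline length and spindle percentage (100 × elongated cells / all cells, including rounded ones).

Our working supplement will be 20 µM (S)-nitro-blebbistatin, which should preserve both. Because laboratories report mixed outcomes, we will check it against sister dishes containing BDM, no drug, or 6.5 µM blebbistatin, the last expected to hold length while losing a few spindles.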